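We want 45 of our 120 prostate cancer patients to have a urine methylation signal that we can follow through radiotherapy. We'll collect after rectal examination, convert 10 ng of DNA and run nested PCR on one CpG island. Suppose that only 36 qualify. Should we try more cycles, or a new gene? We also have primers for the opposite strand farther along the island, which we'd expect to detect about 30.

Before replacing the marker, consider how little material stands behind each negative. When a test gets only a few target molecules, it can miss by receiving none, and more amplification cannot repair that. A test that draws on other molecules gets a fresh chance.

Here, fragmentation separates the island's regions, and bisulfite turns its strands into distinct templates. This probably explains why two assays on one island often detect substantially different patients in scarce urine DNA, rectal exam notwithstanding. If you assume that the spare assay's 30 lie within your 36, you could abandon a usable marker.

Try those primers next, keeping the amplicon short. Independent assays would find 36 + 30 − (36 × 30)/120 = 57 men. Allow for shared tumor shedding by keeping about 0.7 of the 21 extra, which gives 51. That factor varies widely between pairs, so confirm it in a pilot with patient urine.

Run both assays on every sample, accept either as positive, and record the stronger signal. Include cancer-free controls and forecast them the same way, since two assays that each flag 3 of 60 would together flag about 5. Keep the pair if the extra patients justify those extra false signals.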